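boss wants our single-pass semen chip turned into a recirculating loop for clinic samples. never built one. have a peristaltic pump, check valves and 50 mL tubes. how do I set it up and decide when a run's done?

I'd return the sperm outlet to the sample tube and send the other outlet to waste, so each pass removes more unwanted cells. This assumes your chip sends most sperm to one outlet and white cells to the other. Measure that split first, because losses compound: keeping 95% per pass leaves 77% after five passes, while keeping 80% leaves 33%.

- Use a vented 50 mL tube as the reservoir, with the pickup at the bottom and the return submerged to prevent foam.
- Connect it to the pump, a pulse damper, a check valve and then the chip. An upright, sealed syringe holding 5 to 10 mL of air on a tee makes a good damper, with the plunger secured. You need one because pulsing disrupts focusing.
- Keep valves off the outlets, since their resistance changes the split. If your chip uses sheath flow, give it a separate feed.
- Prime with sperm wash medium, weigh timed collections to match your single-pass flow, and confirm focusing with beads.
- Load liquefied, strained semen at your usual dilution, and return both outlets to the reservoir until flow steadies.

Set the endpoint using three to five practice samples, including a viscous one that drips in threads over 2 cm. In a spiral, unwashed viscous semen can send white cells out with the sperm for the first pass or two, even diluted, possibly because gel displaces them until it clears. Allow about four passes for these, and spike practice runs with 10 µm beads to check that they return to the waste side. If they don't, dilute further or prewash.

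Each time one reservoir volume has passed through, measure sperm recovery, white cells and motility. Stop at the earliest point that meets the clinic's purity requirement, or when, after those early passes, further ones cost sperm without improving purity. Turn that into waste volume marks for routine runs, one for thin samples and one for viscous. Without sheath flow, the reservoir shrinks, so top up with medium if crowding spoils separation, and always stop before the pickup draws air.

If your real problem is sperm lost to the white cell outlet, recirculate that stream instead, topping up and collecting sperm continuously.

Before anything else, circulate a sample without the chip and compare motility with an unpumped aliquot, because rollers can damage sperm. If it drops, use two or three syringe passes instead, or about four for viscous samples. Use a fresh sterile fluid path for each patient.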